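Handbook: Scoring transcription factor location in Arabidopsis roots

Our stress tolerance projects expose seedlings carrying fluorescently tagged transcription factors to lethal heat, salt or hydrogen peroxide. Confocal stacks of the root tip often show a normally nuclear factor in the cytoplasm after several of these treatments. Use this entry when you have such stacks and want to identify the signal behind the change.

The usual approach credits a pathway the stresses share, but dying cells can also release nuclear proteins nonspecifically.

1. Choose a similarly sized, soluble nuclear paralog, because histones can remain in leaky nuclei.

2. Image both proteins before rupture under every stress, matching tags and timing, because selectivity can differ between stresses.

3. Calculate background-subtracted cytoplasmic signal over total signal, and compare with untreated replicates to allow for ordinary variation.

4. Pursue specific regulation only where your factor moves alone, because joint movement does not show that it was singled out.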